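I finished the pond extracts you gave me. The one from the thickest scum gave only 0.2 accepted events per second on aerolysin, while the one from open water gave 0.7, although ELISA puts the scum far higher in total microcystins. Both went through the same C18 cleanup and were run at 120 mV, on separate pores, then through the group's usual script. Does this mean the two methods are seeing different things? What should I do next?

Not necessarily. ELISA does sum many congeners that the pore may capture differently, but I'd first suspect that the scum run is being undercounted. Aerolysin holds microcystins for a long time, and an excess gives two-level blockades that often fail to clear. A concentrated, dirty extract can keep the pore blocked or produce events that the script rejects, so more material gives fewer accepted events.

I'd work through it in this order.

1. Look at the raw traces for stepped or stuck blockades. Compare open current, noise and time spent blocked, then check how many events the script rejected and why. Recalculate the rate per second of open pore time. If the scum now comes out ahead, you have most of your explanation.
2. Run the scum extract at 100-fold and tenfold dilution, weakest first. In 4 M KCl, aim for about 25 nM (25 µg/L) or less in the chamber, diluting further if the ELISA calls for it. If the rate holds up or rises on dilution, the pore was overloaded. Work in the range where rate follows concentration. If long blockades remain, try 160 mV for both extracts and the standard, since hydrophobic congeners such as LF, LY and LW linger at lower voltages.
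3. Measure a microcystin-LR standard of about 10 nM on each pore before adding extract, keeping methanol constant. With one pore per sample, you can't yet separate pore variation from sample differences, so aim for three each. A further spike after the extract will show whether the matrix suppresses detection.
4. Check what went into the ELISA. If it was the sample before cleanup, assay both final extracts and any saved flow-through. Thick scum can overload C18, in which case load less or use a larger cartridge. Also confirm that the cells were lysed before cleanup, as most scum toxin is inside them.
5. Compare blockade depths and dwell times with the standard. C18 retains other peptides too, so some accepted events in the open water extract may not be microcystins.

If the reversal survives those checks, send both extracts for LC-MS/MS, which will show whether their congeners really differ. Keep some of each frozen in glass for that, and don't convert these rates to concentrations yet. The first step needs no new sample, so start there and save a representative minute of each trace alongside the rejection counts.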